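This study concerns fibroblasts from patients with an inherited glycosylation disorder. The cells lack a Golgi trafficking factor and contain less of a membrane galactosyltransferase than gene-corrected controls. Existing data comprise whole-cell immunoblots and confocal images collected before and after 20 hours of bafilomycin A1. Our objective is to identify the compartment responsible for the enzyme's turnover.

We will base the assignment on immunoblots of lysosomes purified without bafilomycin, because lengthy exposure can preserve the enzyme in the Golgi, probably by hindering its departure. Each genotype will be harvested untreated and after 24 hours of E64d, leupeptin and pepstatin A, since ongoing proteolysis can mask arrival.

Following purity checks, we will quantify full-length enzyme and fragments, which microscopy may overlook, per unit of LAMP2. Patient-to-control ratios will be calculated for both conditions. Enrichment with fragments, or enrichment revealed by inhibitors, will support lysosomal turnover. Absence of enrichment will be classed as indeterminate.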